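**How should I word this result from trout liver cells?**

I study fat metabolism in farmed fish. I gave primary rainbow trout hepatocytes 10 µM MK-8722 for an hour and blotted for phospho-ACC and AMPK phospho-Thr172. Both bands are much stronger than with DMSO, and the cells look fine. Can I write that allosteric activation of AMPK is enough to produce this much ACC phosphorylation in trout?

**Best answer:** Those bands can arise in two ways. MK-8722 binds AMPK directly, but at 10 µM it can also impair mitochondria in healthy-looking cells, raising AMP and activating AMPK indirectly. Your stronger Thr172 band is a warning of this, though not proof.

Before making that claim, titrate from 0.1 to 10 µM and use the lowest dose that gives strong phospho-ACC with Thr172 near baseline. Expect about 1 µM or less, but let your own blots decide, because that guide rests on only a few mammalian cell types.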